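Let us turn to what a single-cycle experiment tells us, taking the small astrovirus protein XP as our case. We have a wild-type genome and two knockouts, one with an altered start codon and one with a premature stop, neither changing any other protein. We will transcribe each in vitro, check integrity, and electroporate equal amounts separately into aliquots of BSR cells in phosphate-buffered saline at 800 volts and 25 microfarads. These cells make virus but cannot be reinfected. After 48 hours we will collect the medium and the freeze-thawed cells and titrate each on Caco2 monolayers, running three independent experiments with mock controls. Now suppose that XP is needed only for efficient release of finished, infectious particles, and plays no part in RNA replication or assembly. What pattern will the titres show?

We have two compartments to follow for each genome. Since BSR cells cannot be reinfected, a release defect cannot compound through spread, and all three genomes should make similar numbers of infectious particles per transfected cell.

Could unequal electroporation fool us? Separate pulses might differ by roughly twofold, but intact RNAs differing by a few bases should have no consistent delivery bias, especially across two knockouts and three experiments. Delivery also scales medium and cell titres together, so it cancels in their ratio.

Could dying cells leak enough virus to conceal the defect? Most pulse damage occurs before any progeny exist. Later lysis could narrow the gap, but would have to rival normal release to erase it.

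We therefore expect both knockouts to give clearly lower medium titres than wild type, with cell-associated titres similar or higher and mocks negative. With the same trypsin activation for all samples, the volume-corrected totals should be roughly equal. If wild type normally keeps most of its virus inside, the extra retained by the mutants will be barely visible. The signature is a reduced released fraction with preserved total infectivity, whereas a replication or assembly defect would lower both compartments.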